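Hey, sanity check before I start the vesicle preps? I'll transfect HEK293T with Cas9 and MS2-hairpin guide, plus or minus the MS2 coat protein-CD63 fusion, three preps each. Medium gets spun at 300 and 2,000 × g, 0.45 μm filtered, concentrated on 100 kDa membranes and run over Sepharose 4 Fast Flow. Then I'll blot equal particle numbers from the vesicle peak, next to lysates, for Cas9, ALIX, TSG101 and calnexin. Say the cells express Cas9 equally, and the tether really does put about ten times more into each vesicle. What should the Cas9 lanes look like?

The coat protein grabs the MS2 hairpins, so CD63 carries guide-bound Cas9 into budding vesicles, and loading equal particle numbers makes your blot a readout of Cas9 per vesicle.

Could free Cas9 tag along and fake that? At about 160 kDa it will be retained by the concentrator, but Sepharose 4 Fast Flow elutes it well after the vesicles. The filter removes large aggregates, and with equal expression any smaller ones should be similar in both arms. That background might trim the ratio a little, but it is unlikely to create or hide a tenfold difference.

So expect a strong band at about 160 kDa in all three tethered vesicle preps, roughly ten times the untethered signal if your exposure is in the linear range. The untethered lanes should be faint, from passive loading, or even undetectable on a short exposure. Cas9 should look equal across the lysates. ALIX and TSG101 should be similar between vesicle lanes, with calnexin essentially confined to the lysates. Go ahead with the preps.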